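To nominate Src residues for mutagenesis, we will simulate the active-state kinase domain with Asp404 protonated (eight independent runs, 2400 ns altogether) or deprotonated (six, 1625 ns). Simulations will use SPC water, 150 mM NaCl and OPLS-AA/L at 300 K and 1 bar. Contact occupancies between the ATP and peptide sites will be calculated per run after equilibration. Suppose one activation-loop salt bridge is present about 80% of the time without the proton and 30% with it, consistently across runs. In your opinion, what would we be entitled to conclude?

Asp404 belongs to the DFG motif at the start of the activation loop, so changing its charge could plausibly reorganise nearby interactions. A fall in occupancy from 80% to 30% changes the odds of the bridge being formed about ninefold, corresponding to roughly 1.3 kcal/mol at 300 K.

One concern is that the rearrangement belongs to the force field rather than to Src. Fixed-charge models such as OPLS-AA/L with SPC water can overstabilise salt bridges, and errors of around 1 kcal/mol are plausible, so the exact percentages deserve little weight. However, both states use the same model, and a general bias in bridge strength should largely cancel in their free energy difference. Erasing the effect would require an error that depends on protonation and is about as large as the effect itself. That is possible, and agreement between runs cannot exclude it, but nothing here points to it. It would matter greatly for claiming an established mechanism and much less for choosing residues to test.

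Sampling is the other concern. Runs averaging about 270–300 ns can miss slow activation-loop transitions, but local salt bridges commonly exchange faster than that. A 50-point difference reproduced across eight and six independent runs is unlikely to arise from a few trapped trajectories, and the unequal total times do not bias per-run occupancies.

The justified conclusion is that, in this model of active Src, protonating Asp404 reproducibly weakens that salt bridge, making its two partners sound candidates for mutagenesis. The result does not establish when Asp404 is protonated in the real enzyme, or that the bridge transmits a signal between the ATP and peptide sites. Neutralising substitutions at each partner, assessed for folding, activity and coupling between nucleotide and peptide binding, are the appropriate next test.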